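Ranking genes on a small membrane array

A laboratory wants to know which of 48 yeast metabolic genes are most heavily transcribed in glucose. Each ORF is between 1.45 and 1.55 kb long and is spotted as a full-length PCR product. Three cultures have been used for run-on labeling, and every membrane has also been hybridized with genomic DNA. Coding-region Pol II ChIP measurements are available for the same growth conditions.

Most people would first divide each run-on signal by its genomic DNA signal and sort the ratios. For this panel, that is the right analysis.

Such ratios can mislead when genes differ substantially in length. Even after DNA normalization, yeast run-on signal declines with ORF length more steeply than Pol II ChIP signal, which favors short genes. A genome-wide ranking then calls for subtracting the difference between the two assays' length curves within each probe design. Here, however, every ORF is about 1.5 kb long and every probe covers its whole ORF. Any length effect is practically the same for all 48 genes, and a shared factor cannot change their order.

Proceed in the ordinary way.

1. Quantify the spots in both hybridizations and subtract local background. Flag saturated spots and those too faint to measure reliably.
2. Divide each run-on value by the genomic DNA value for that spot on the same membrane. This accounts for differences in the amount of probe and how well it hybridizes. Do not divide by ORF length afterward.
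3. Put the replicates on a common scale, for example by dividing each membrane's ratios by their median.
4. Plot the replicates against one another and inspect any discordant spots for membrane defects.
5. Average the three values for each gene and record their spread.
6. Sort the averages from highest to lowest. Treat neighbors as unresolved when their difference is small compared with the variation among cultures.

The ChIP measurements provide an independent check through a Spearman correlation, although perfect agreement is not expected because ChIP also counts inactive polymerases. Report the averages as relative transcription rates, noting that they assume uniform elongation speed and that double-stranded probes also collect antisense signal.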